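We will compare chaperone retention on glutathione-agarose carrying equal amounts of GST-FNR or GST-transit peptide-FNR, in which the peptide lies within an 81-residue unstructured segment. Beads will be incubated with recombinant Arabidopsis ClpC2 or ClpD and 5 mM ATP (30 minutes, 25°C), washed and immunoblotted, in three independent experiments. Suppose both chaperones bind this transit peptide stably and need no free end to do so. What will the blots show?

The blot will report whatever chaperone remains on the beads after washing, so I need the peptide to be reachable and the complex to survive.

I first wonder whether GST on one side and FNR on the other could bury the transit peptide. That would give a negative result that looked like a requirement for a free end. But 81 unstructured residues provide roughly 28 to 30 nm of contour length, forming a flexible coil several nanometres across between the folded domains. To abolish binding, the recognition site would have to stay packed against a partner almost all the time, and nothing here suggests that. GST dimerization and the bead might reduce access somewhat, but I would expect a weaker band at worst.

Next I consider ATP. These Hsp100 chaperones use it to assemble and engage substrates, but hydrolysis also drives release, and washing without nucleotide can loosen complexes. That would matter for a fleeting interaction. Here binding is assumed to be stable, and 5 mM ATP is a reasonable supply for a 30-minute incubation. I would keep MgATP in the washes and do them promptly.

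Finally, the chaperones could stick to agarose or to partly unfolded GST or FNR. That background would have to approach the peptide-dependent signal to obscure it. With both partners normally well folded, I expect it to be low, and the equally loaded GST-FNR beads measure it directly.

So I expect clear ClpC2 and ClpD bands, each at its own molecular mass, in the GST-transit peptide-FNR lanes, with faint or absent bands in the GST-FNR lanes, across all three experiments. The two chaperones need not give equal intensities. That pattern would show that both can bind the peptide-containing segment when it sits internally, without a free N terminus.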